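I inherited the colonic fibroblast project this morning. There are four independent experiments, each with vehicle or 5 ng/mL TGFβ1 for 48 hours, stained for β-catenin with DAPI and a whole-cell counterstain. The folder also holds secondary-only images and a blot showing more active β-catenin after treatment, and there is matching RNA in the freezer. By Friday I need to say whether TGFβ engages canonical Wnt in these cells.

My first instinct is to plot nuclear intensity next to the blot. But both would go up if TGFβ merely increased β-catenin across the cell, which it can do without activating Wnt targets. I need a measure in which a proportional rise cancels.

I'll segment each nucleus and cell, treating everything outside the nucleus as cytoplasm. My per-cell value will be (N − background N) / (C − background C), where N and C are mean nuclear and cytoplasmic intensities and the backgrounds come from secondary-only cells. I'll plot four pairs of experiment medians, with N and C beside them. If treated cells are flatter, I'll see whether a perinuclear ring agrees.

I also need to set up APC knockdown with a non-targeting control. That should push up both N and the ratio, whereas general accumulation would leave the ratio steady or a little lower. Until then, my answer is provisional.

Other groups don't all see the same thing with TGFβ, so I'll confirm that serum was matched and run AXIN2 on the frozen RNA.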